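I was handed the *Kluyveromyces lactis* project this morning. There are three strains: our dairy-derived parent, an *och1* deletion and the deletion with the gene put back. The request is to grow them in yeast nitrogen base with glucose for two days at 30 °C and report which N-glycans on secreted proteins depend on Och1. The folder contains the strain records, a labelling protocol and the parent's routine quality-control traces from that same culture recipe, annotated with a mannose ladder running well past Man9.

I should run this as requested, in the defined medium alone. My one reason to hesitate would be a parent that makes no outer chains under these conditions, leaving the deletion nothing to take away. That happens in *Aspergillus fumigatus*, whose Och1-dependent glycans are visible in Sabouraud broth and undetectable in minimal medium. Without information on our parent, I would try several media and add a constitutively expressing strain to learn whether the enzyme was merely going unused. But the quality-control traces show the extended ladder in this strain with this recipe, so the material I need to compare will be there.

Here is my order of work.

1. I will make one batch of medium, inoculate replicate flasks of all three strains and leave another flask sterile. All get two days at 30 °C. I will note cell densities in case the mutant lags.
2. I will spin out the cells and concentrate the whole secreted protein fraction, treating the sterile flask identically. A mobility shift in a single protein would give too narrow a view.
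3. From matched amounts of protein, I will release N-glycans with PNGase F and label them by the protocol in the folder.
4. I will include Man5GlcNAc2 through Man9GlcNAc2 standards and let each separation continue long enough to capture the ladder. The new parent trace should resemble the filed ones.
5. A peak goes on my Och1-dependent list only if the parent has it, the deletion and sterile control lack it, and the restored strain regains it.
6. Before describing those peaks as outer chains, I will obtain masses and run mannosidase digests, since position on a trace cannot prove a structure.

My report will state the growth conditions alongside the assignments. No extra media or strain construction are needed, so I can start the precultures today.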